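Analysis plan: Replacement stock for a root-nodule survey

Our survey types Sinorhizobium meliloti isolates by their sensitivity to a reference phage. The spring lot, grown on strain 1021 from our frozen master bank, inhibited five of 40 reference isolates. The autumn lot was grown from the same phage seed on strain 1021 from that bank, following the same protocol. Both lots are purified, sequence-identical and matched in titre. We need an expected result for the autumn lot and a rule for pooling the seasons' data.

We expect the same five isolates to be inhibited. Lots produced on different bacterial strains can differ severalfold in range despite purification and identical sequences. Both of ours came from the same banked strain under the same conditions, so that concern does not apply.

Routine lot acceptance is sufficient. We will spot both lots on the reference panel in triplicate, score clear, turbid and absent zones, and repeat any discordant tests. If the patterns agree, we will pool the spring and autumn data without adjustment.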